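An observer who knows where to look can sex adult Drosophila melanogaster brains by eye, with essentially 100% accuracy, from unregistered confocal stacks stained with the neuropil marker nc82. Four protocerebral regions are visibly larger in males: the arch, ring, lateral junction and pars intercerebralis. The first three carry a stronger statistical signal of male enlargement than the familiar antennal lobe glomerulus DA1. They are not traditional brain compartments, so examining only glomeruli or standard compartments misses the strongest evidence.

**How should I sex a brain?**

Inspect all four regions, starting with the ring, arch and junction, and use DA1 as support. Taken together, the male-enlarged regions are about 40% larger in males. Learn them by comparing slices at matching depths from brains of known sex. The approximate locations are as follows:

- The ring surrounds the mushroom body peduncle.
- The arch spans the dorsal protocerebrum above the central complex.
- The junction lies laterally, where the arch and ring meet.
- The pars intercerebralis lies at the dorsal midline.

This method has not been compared with sexing by glomeruli alone, so any gain in accuracy is unknown.

**How do I check my own calls?**

If the method, stock or preparation is new to you, take about 20 fresh flies of each sex, identified by external anatomy. Stain and image their brains identically, have a colleague code the stacks, and score them blind. If all or nearly all calls are correct, use visual sexing. Otherwise, keep the sexes separate and labelled while you check landmarks, damage and staining. This shows only whether the method works in your hands.

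**Does a male-looking brain always come from a male?**

No. The enlargement follows sexual differentiation rather than chromosomal sex itself. Females mutant for transformer have fully male neuropil. Females expressing male Fruitless also look male, although their volumes are intermediate. Use genetic markers or genotyping to establish chromosomal sex in these flies.

**When should I use this method?**

Its accuracy is established for evenly stained adult brains from laboratory stocks. Do not assume it extends to single cues, damaged preparations, other stains, wild strains or other species. If your question concerns a glomerulus, measure that glomerulus. If intact flies can be sorted and kept apart, external anatomy is faster. When brains from flies with normal sex determination are pooled or unlabelled, sex them from the protocerebral regions in the raw nc82 stack.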